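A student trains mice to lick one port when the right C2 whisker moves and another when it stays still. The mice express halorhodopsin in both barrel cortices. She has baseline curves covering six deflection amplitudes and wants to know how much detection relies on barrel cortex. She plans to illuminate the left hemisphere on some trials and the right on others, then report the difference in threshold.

**Why could her comparison overstate the cortex's role?**

Silencing one hemisphere can bias choices, possibly by unbalancing competing downstream circuits. Left (contralateral) silencing pushes toward "no", and right (ipsilateral) silencing pushes toward "yes", even without a deflection. Her subtraction adds these shifts together. Using laser-off trials as the reference would still leave the contralateral bias.

**What should she run instead?**

She should interleave left, right, simultaneous bilateral, off-brain light and laser-off trials at every amplitude, including zero. Light per site should match, with suppression confirmed by recording. For each condition, she fits P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) and compares bias, b0, and sensitivity, b1, with laser-off values. Threshold, −b0/b1, mixes the two.

**Which result answers her question?**

The bilateral loss of b1 does, provided the opposite shifts in b0 and false alarms cancel there. Findings differ between labs, so she must verify cancellation in her own mice. She should plan enough animals for a small effect, which unilateral fits alone can miss.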